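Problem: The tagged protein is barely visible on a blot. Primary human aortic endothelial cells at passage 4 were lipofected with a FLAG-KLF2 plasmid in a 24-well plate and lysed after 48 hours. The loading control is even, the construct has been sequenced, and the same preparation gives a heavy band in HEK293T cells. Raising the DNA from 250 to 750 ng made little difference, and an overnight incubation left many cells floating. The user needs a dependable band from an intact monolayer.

The telling detail is that a proven plasmid stays weak in primary endothelium even when the dose is tripled. This suggests a limit beyond delivery. Cytosolic DNA can activate cGAS–STING and the kinases TBK1 and IKKε, starting an interferon response that suppresses the transgene. Extra plasmid therefore helps unreliably. Temporary inhibition with MRT67307 typically yields about four- to fivefold more protein, even in fully supplemented medium.

1. Seed about 40,000 cells per well (20,000–23,000/cm²) for 80–90% confluence the next day.
2. Allow 2.5 µg DNA per million cells, or 100 ng per well. Dilute it with 0.2 µL P3000 in 50 µL Opti-MEM.
3. Dilute 0.75 µL Lipofectamine 3000 in a separate 50 µL, combine the tubes, and leave them for 10 minutes.
4. Bring the culture to 5 µM MRT67307 just before adding the mixture.
5. Rinse after 4 hours, or earlier if cells look stressed. The drug does not protect against prolonged contact with complexes.
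6. **Refeed with medium that again contains 5 µM MRT67307.** Neither pretreatment alone nor the first 4 hours alone will work.
7. At about 24 hours, wash and return to drug-free medium. Longer dosing brings no benefit.
8. Lyse at about 48 hours. Expression lasts through the washout day.

Do not add BX795, which is unreliable in endothelium and lowers expression when combined with MRT67307. For each new donor, try zero to 5 µM inhibitor at 100 and 200 ng DNA, and keep the lowest adequate doses that leave cells healthy.

Include an inhibitor-free transfection on the blot, treat empty-vector wells exactly like KLF2 wells, and check for normal nuclear localization and stimulus response. Support comes mainly from bulk immunoblots, so assess viability and the positive fraction yourself. Both DNA and drug disturb innate signaling. If inflammation, autophagy, or metabolism is the readout, verify recovery or choose another method.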